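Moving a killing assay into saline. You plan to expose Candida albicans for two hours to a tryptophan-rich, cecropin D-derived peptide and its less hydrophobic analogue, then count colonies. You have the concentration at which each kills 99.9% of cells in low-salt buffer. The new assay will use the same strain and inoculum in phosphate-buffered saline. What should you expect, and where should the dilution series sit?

Most people would expect weaker killing and extend the series upwards, and here that is right. Raising doses by habit goes wrong when you want sublethal exposure in dilute RPMI cultures, where the tryptophan-rich peptide already inhibits growth at its buffer killing concentration. Your assay measures killing in saline, which weakens that peptide and stops the analogue from killing. A higher dose may therefore still give no killing with the analogue. Include an untreated control, and run each series upwards from its buffer value as usual.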